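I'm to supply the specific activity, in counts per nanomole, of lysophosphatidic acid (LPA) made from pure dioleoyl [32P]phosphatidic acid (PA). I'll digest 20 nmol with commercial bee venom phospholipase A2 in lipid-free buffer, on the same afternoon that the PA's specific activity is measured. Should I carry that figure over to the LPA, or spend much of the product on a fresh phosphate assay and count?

Decay is the obvious worry, but one afternoon against a two-week half-life costs only about one percent.

More interesting is that I'm relying on a catalyst to make one cut, when a second could remove the label. Bee venom preparations can convert some LPA to monoglyceride, probably through phosphatase contamination. That would mislead me if I equated PA consumed with LPA made, or inferred purity from a radioactive spot.

But I'm asked only for a ratio. A molecule that loses its phosphate leaves the LPA pool altogether, and labelled and unlabelled molecules go in proportion. Every survivor keeps the one phosphate it had as PA. However much monoglyceride forms, counts per nanomole of LPA stay the same.

I'll report the PA's specific activity for the LPA, with its reference time, and save the product.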